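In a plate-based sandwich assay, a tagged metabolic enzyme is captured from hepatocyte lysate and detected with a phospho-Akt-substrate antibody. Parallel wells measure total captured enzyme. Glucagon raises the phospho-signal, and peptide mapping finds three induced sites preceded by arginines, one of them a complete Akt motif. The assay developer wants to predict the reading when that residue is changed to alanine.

A well reports antibody bound anywhere on the enzyme. Assuming a linear response and independent sites, phospho-signal divided by total enzyme is

S = b + Σ wᵢpᵢ,

where b is background, pᵢ is occupancy at site i and wᵢ is its detection efficiency. Subtracting the untreated reading gives

ΔS = w₁Δp₁ + w₂Δp₂ + w₃Δp₃.

Removing site 1, the complete motif, leaves the fraction

R = ΔS(mutant)/ΔS(wild type) = (w₂Δp₂ + w₃Δp₃)/ΔS(wild type).

Predicting zero therefore assumes that w₂ and w₃ are both zero. However, Akt-substrate antibodies can bind PKA-type sites that have no arginine at −5. Expect the single mutant to keep responding, possibly more weakly, and expect several substitutions to be needed to silence it.

Motif fit does not give the weights, so R must be measured. Assay wild type, each single mutant and combinations with and without glucagon, adding substitutions until R is indistinguishable from zero. Then restore sites individually to see which are detected. Experimental support is sparse and qualitative, so check additivity against these readings.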